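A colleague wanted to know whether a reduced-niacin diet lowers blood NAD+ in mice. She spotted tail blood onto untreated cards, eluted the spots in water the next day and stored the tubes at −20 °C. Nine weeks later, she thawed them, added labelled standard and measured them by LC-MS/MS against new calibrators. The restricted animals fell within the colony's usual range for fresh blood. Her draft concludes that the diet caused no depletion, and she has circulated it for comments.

The customary reasoning is that storage can only destroy NAD+, so a normal result must mean at least a normal level in the animal. That fails for water eluates. NAD+ does fall on the card, but after elution it can rise by half or even approach triple its initial value at −20 °C. Enzymes that survive drying probably produce it from related metabolites.

For illustration, a mouse at 60% of normal, with 70% surviving the card and extraction, would read about 100% after a 2.4-fold rise. These data therefore cannot rule out depletion. New calibrators and a late internal standard faithfully measure the altered sample, and the rise differs too much between tubes to allow one correction factor.

I recommend repeating the measurement as follows.

1. Use leftover spots only if their storage has been validated. Otherwise, take new blood from mice on each diet.
2. Spot onto guanidinium-coated cards, which prevent the rise. Refrigerate the dried cards and extract them promptly, because slow losses continue.
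3. Elute in water that already contains the labelled standard. Treat a red eluate as a warning that protein, and possibly active enzyme, is present.
4. Analyse immediately, or mix each 50 µL of eluate with 100 µL of acetonitrile before freezing. With untreated cards, this is the step that matters most.
5. Using several mice, including depleted ones, measure samples at the start and after the real storage period. Do this separately for cards and extracts. Calculate 100 × stored concentration / initial concentration, and accept 85–115%.
6. Check the final results against blood from the same bleed that was extracted immediately, particularly near the level that defines depletion.

The expected size of the rise rests on sparse human evidence and may differ in mice. Including a frozen water aliquot in step 5 would show how mouse eluates behave.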